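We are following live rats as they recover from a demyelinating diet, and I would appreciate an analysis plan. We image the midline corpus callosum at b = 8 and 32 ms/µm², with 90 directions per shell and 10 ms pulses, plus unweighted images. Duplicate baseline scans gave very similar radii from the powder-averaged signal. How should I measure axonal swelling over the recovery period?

Demyelination also changes glia, whose processes can raise an MR radius without any axon swelling. Your duplicate baselines cannot exclude that. At every time point, check whether two estimators give the same radius, as purely axonal signal requires.

Using Rician-likelihood harmonic fits through order six, take the order-zero norm (spherical mean, SM) and order-two norm (spherical variance, SV), normalized to your unweighted images. Pool well-aligned voxels until SNR reaches about 100, and simulate the remaining noise bias.

Solve r⁴ = ln(y₁/y₂)/(κ₂ − κ₁) twice, using y = √b·SM and y = b^(3/2)·SV/(2bD∥ − 3). Calculate κ = 7γ²G²δ/(48D₀) from the gyromagnetic ratio, each shell's gradient amplitude and the pulse duration, with D₀ ≈ 2.5 µm²/ms. Confirm δ ≫ r²/D₀. Lacking lower shells, try parallel diffusivities D∥ of 2.0–2.6 µm²/ms.

Paired differences should center on zero, with Lin's concordance approaching that of your duplicates. Otherwise, describe both as effective MR radii. SV suppresses cell bodies, but processes still inflate it, usually less than SM. Neither outcome identifies the responsible cells, so confirm swelling histologically.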